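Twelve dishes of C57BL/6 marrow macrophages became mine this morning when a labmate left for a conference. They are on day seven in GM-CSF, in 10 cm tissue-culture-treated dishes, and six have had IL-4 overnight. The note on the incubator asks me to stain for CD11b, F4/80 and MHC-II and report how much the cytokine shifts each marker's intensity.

A cytometer can only report the epitopes that survive the harvest, and Accutase does not spare them all. On these stubborn cells, warming it to 37°C dims CD11b, whereas ten minutes at room temperature leaves it near the enzyme-free level. IL-4 cultures might dim by a different amount, which I would misread as regulation.

So the scraper will finish the job. I will wash with PBS free of calcium and magnesium, add 4 mL of unwarmed Accutase, and stop after ten minutes on the bench regardless of what is still attached. Released cells go into cold 10% serum medium, joined by the remainder scraped gently into cold PBS. Trypsin is out because it sharply reduces F4/80.

This rests on few replicates, and even room-temperature Accutase can alter F4/80 and subset frequencies. Half of each group will therefore get EDTA on ice for 15 minutes and scraping. I will compare viability and subsets, then divide each marker's live-gated Accutase intensity by its EDTA intensity. Anything below one by more than dish-to-dish variation calls for briefer digestion or EDTA.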